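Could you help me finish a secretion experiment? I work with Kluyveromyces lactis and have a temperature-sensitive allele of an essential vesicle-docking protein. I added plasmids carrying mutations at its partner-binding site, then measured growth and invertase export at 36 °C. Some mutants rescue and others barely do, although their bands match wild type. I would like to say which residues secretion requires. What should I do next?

First, take the host's copy away. After heating, it may still tie up the partner, so weak binders can look worse than they are at 36 °C, matching bands notwithstanding.

Make the chromosomal gene repressible, switch it off, and confirm by blot that its product specifically disappears. Remeasure growth and export at 36 °C, and base your conclusions on those values. Include the rescuing mutants, because if your protein oligomerizes, host subunits could be compensating for their faults. Results elsewhere are mixed, so compare your two strains to see whether either effect applies.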